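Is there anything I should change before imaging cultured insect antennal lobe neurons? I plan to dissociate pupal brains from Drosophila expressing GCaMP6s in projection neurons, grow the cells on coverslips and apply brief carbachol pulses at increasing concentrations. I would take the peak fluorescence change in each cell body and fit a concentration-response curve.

Your plan is fine as it stands. The case that calls for a change of indicator is bulk loading of cultured migratory locust neurons, where several common AM ester dyes produce so little cytosolic signal that responsive cells can appear silent. There, one starts with Cal-520 AM and verifies it with an ionophore.

Your fly neurons make GCaMP6s themselves. No dye has to enter the cell, have its esters cleaved or stay in the cytosol, so that loading failure cannot affect you.

Choose healthy fluorescent cells, record a baseline and include a vehicle pulse. Let the signal recover between carbachol applications, and repeat a middle concentration at the end to look for rundown. After subtracting background, calculate ΔF/F0 as (F − F0)/F0, where F0 is the mean fluorescence just before each pulse. Plot the peaks against log concentration and replicate across independent cultures. Keep GCaMP6s and fit your curve as intended.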